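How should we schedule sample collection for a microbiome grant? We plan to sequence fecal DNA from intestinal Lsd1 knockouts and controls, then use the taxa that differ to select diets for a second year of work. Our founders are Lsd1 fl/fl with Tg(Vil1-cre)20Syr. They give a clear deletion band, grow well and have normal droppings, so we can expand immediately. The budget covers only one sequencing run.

Put a change of driver at the start of the schedule, because your diet choices will depend on it. Your line typically leaves LSD1 in a substantial minority of the epithelium, sometimes over a third. Those areas still make Paneth cells and their secretions, and stool reflects the whole gut. You could spend your only run on a community that normal patches have kept stable. Thriving founders are no reassurance, since full deletion tends to impair growth and loosen stools.

Import JAX 021504 and allow two generations to obtain knockouts and Cre-negative fl/fl siblings. Take several early knockouts for LSD1 staining of Swiss rolls from duodenum through colon, using stromal signal to verify the assay. Tally positive crypts as a proportion of those inspected, by region and animal. Release the breeding funds once that proportion is essentially nil.

Then collect and freeze feces. Before sequencing, restain each donor's gut for LSD1 and lysozyme, as lingering Paneth cells suggest missed crypts.

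Masking remains unproven and outside results are mixed, so let these checks establish what happens in your facility.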